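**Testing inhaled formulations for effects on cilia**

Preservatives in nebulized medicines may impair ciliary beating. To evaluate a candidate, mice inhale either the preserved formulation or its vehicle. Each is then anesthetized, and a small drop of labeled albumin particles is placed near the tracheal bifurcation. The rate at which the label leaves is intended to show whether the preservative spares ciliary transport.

A preservative that stops cilia could pass this test, since ordinary breathing can sustain most of normal clearance. No constant correction works, because airflow's contribution grows when cilia stop. Deliver the label immediately after euthanasia instead, keeping the mouse level at 37°C, and start imaging within about 30 seconds. Express the treated group's initial clearance slope as a percentage of the euthanized vehicle group's slope. Published experience is inconsistent, so validate the assay locally: vehicle mice should clear nearly as fast as in life, and mice with known immotile cilia hardly at all.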